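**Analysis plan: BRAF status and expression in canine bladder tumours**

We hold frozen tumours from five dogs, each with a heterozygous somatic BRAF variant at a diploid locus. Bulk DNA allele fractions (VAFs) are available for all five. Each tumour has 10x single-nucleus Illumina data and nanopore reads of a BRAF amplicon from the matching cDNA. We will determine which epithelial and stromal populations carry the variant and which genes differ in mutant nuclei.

Amplified cDNA can yield well-supported, correctly barcoded reads that nevertheless label too many nuclei as mutant. The cause is unsettled, so we will seek separate evidence for each molecule.

**Calling.** Strict genotypes will use only barcode and UMI pairs also assigned to BRAF by Illumina. Permissive genotypes will require only a retained barcode. Both will use quality-weighted UMI consensuses and a Bayesian genotyper.

**Checks.** For each dog, we will compare mutant fractions with 2 × VAF × mean(1 − 0.5^n), with n denoting molecules per genotyped nucleus. A severalfold excess, or calls in verified negative cells, will trigger tighter read and UMI thresholds. Strict calls in a lineage merely assumed negative will go to DNA testing before removal, as is appropriate for microglia in cortical dysplasia, whose status labs dispute.

**Inference.** Only strict calls will define carrier populations, and sparse populations will be reported as unresolved. Permissive calls will serve only for mutant versus reference-only comparisons inside carriers, with directions checked against strict calls. Because neither error rate is known, key findings will undergo joint DNA and RNA profiling where tissue permits.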